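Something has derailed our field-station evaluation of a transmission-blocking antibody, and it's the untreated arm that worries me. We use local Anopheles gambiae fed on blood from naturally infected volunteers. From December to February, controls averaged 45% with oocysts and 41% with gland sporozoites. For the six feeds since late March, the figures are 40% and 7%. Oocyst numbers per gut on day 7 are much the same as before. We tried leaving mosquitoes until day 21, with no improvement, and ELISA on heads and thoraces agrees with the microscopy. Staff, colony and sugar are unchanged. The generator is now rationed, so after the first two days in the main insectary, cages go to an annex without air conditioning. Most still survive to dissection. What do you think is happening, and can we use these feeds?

Annex heat is most likely making established infections fail. Late March often brings the hot season, and above about 28 °C falciparum oocysts can look normal in number yet often never yield gland sporozoites, while mosquitoes survive. Two cool days protect establishment but not later development. No improvement by day 21 points to failure, so waiting longer is unlikely to help. The threshold is less certain with daily temperature swings, so check it locally.

1. Log temperature and humidity beside the cages, including afternoon peaks.
2. Split the next two or three control feeds between rooms. Compare oocyst size on days 7 and 10, and day 14 gland prevalence divided by oocyst prevalence. Recovery in the insectary would implicate the annex.
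3. Prioritise generator power for one small room at 26 to 27 °C right through to gland dissection, or try wet towels and a battery fan.

The six feeds remain usable for day 7 oocyst comparisons if both arms were housed alike, but report the change and analyse them separately too. Repeat the sporozoite endpoint, because 7% in controls is too low to judge blocking.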